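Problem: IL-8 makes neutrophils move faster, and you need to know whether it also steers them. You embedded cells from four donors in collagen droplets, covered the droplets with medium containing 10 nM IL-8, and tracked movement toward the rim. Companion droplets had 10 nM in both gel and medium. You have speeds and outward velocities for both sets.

The usual approach subtracts the companion droplets' outward velocity, but this can erase real chemotaxis. Collagen may adsorb IL-8, leaving a weak outward gradient despite equal additions.

Add droplets with no IL-8 anywhere, confirm that their outward velocity is near zero, and subtract that instead. Also put IL-8 in the gel alone, which should draw cells inward. Use the companions to measure the speed gained over unstimulated cells. Evidence for drift in such controls is limited and adsorption is untested, so measure and report their outward velocity separately.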